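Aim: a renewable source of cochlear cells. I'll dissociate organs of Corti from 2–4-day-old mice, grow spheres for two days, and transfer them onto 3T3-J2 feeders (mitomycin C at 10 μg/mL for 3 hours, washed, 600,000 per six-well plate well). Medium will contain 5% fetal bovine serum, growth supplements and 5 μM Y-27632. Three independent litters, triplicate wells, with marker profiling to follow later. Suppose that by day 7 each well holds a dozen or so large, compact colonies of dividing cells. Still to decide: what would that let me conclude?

The neonatal organ of Corti contains supporting cells and neighbouring epithelial cells that can still divide in culture. Feeders and Y-27632 favour the survival and expansion of such cells, which typically form tightly packed islands that push the feeders aside. Large, compact colonies by day 7 fit that behaviour.

Could the colonies instead be feeders that escaped arrest? Each well holds 600,000 of them, but mitomycin C at 10 μg/mL for 3 hours is a thorough treatment that crosslinks DNA and durably stops 3T3 cells dividing. A rare survivor would have to recover from that damage and then divide rapidly within a week. Even then, it would give a loose patch of spindle-shaped or spread fibroblasts blending into the feeder layer, which looks quite different from a compact epithelial colony. Feeder escape is not a credible explanation for a dozen such colonies in every well.

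The three litters are the biological replicates, and the triplicate wells show consistency within each preparation. Colony counts can be expressed per sphere plated, although spheres can form by aggregation, so a colony need not descend from one cell. The planned marker profiling will address which cochlear cell type is growing and how much of its identity it retains. Renewability is a matter for serial passage, with cumulative population doublings recorded.

The result would let me conclude that spheres from neonatal organ of Corti reproducibly yield cells that attach, proliferate and form epithelial-type colonies under these conditions. That is a successful first step towards a renewable source, and justifies going on to passage and profile them.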